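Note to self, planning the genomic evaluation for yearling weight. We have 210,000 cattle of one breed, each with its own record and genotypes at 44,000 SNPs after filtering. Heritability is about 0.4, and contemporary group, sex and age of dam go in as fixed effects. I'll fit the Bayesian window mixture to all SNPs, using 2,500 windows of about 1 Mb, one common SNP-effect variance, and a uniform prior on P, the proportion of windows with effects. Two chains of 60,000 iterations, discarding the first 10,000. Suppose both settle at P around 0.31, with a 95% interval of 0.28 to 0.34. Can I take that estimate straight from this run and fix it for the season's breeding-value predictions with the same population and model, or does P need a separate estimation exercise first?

The usual distrust of an estimated mixture proportion comes from analyses with a few thousand animals and far more markers than records. There, many small effects look much like fewer large ones, so P trades off against the effect variance and the prior can decide the answer. We have 210,000 records for 44,000 SNPs, a heritability of 0.4, and only 2,500 windows to classify. That is a much more informative setting, and a uniform prior narrowing to 0.28 to 0.34 shows it.

Could the narrow interval just reflect sticky chains? Agreement between two chains argues against that. Also, even if we knew every window's status, the standard deviation of P would be the square root of 0.31 times 0.69 divided by 2,500, about 0.009, giving an interval of roughly plus or minus 0.018. Ours is wider, as it should be when membership is uncertain.

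Next we should consider what P means. Linkage disequilibrium in cattle can extend across window boundaries, and one common variance only approximates the real spread of effects. Both would matter if we claimed that 31% of the genome contains causal variants, or carried the value to another breed, panel or window size. We are keeping the population and model, so P retains the meaning it had when fitted.

Are we using the data twice? Estimating a parameter and then predicting conditional on it is ordinary empirical Bayes, just as with variance components. We neglect its uncertainty, but across such a narrow range, with this much data, breeding values should barely move. A separate exercise would estimate the same quantity from the same or fewer records.

We can take 0.31 straight from this run and fix it for the season, with high confidence.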